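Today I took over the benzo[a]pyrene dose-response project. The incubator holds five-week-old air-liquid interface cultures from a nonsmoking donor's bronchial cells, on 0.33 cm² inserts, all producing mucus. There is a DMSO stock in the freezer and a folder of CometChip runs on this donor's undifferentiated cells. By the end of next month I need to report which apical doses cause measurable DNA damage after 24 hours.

Above all, I must cut the repair inhibitors to about a quarter of the monolayer recipe, starting at 0.25 mM hydroxyurea and 2.5 µM cytarabine in the basal medium for the whole exposure. Copying the usual 1 mM and 10 µM would raise damage in my differentiated vehicle controls and leave less room for a response. Omitting them could make benzo[a]pyrene look negative, because repair breaks close too quickly.

That starting point has little replication behind it, so I'll first cross 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea, always at 100:1 with cytarabine, against vehicle and benzo[a]pyrene. After washing away mucus, I'll apply 25 µL of 7.5 µg/mL in buffered saline with 0.5% DMSO. That gives 0.57 µg/cm², where I expect a signal. Piloting at 0.23 or below might show nothing even with suitable inhibitors.

I'll keep a pair that reveals damage, spares the tissue and holds controls around 20% tail DNA, certainly no higher than 30%. Then I'll run 0.04–1.14 µg/cm² with and without it, judging each arm against its own vehicle and watching for cytotoxicity at the top.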